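A process that is merely slow cannot be told from one that has failed until enough time has passed. Glioma cultures illustrate this. In serum, cells with and without a gene supporting stem-like behaviour settle into similar flat layers. Weeks later, rare cells retaining the gene can regrow floating spheres. Stopping during the lull understates their capacity, as it would for any process with a late second stage.

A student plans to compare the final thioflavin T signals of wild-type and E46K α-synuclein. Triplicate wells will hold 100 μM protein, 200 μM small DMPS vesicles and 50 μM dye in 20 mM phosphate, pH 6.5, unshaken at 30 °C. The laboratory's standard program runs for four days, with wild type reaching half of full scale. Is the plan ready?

It is assumed here that a stretch of calm means completion, which penalises whatever has further to go. E46K's first plateau is the counterpart of the flattened culture, and would wrongly establish it as the dimmer protein. Unlike a sphere count, this readout can also run off scale.

The program therefore needs changing. E46K can rise three times, for unknown reasons, with midpoints near 30, 140 and 330 hours, reaching at least fifty times the wild-type signal. Schedule 600 hours and collect no fewer than 400. Lower the gain until wild type occupies under 1% of the range. Reserve wells for circular dichroism and electron microscopy at 200, 400 and 600 hours, because even a level trace can hide changing fibrils.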